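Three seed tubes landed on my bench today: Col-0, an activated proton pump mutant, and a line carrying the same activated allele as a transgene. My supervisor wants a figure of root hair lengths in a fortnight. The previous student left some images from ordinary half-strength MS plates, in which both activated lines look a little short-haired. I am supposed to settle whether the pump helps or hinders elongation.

What will these roots do to the plate? They pump out extra acid, and our ordinary recipe has just 0.5 g/L MES, roughly 2.5 mM. That won't hold the pH, and acidic surroundings cut hair growth short. Dropping the buffer to encourage acid growth would probably make matters worse. The old images can't settle this, however carefully I measure them.

I'll pour two batches at pH 5.7, one ordinary and one with 1.95 g/L anhydrous MES to give 10 mM, and sow all three genotypes on each. The second takes more KOH, so I'll even up the potassium. Everything gets photographed at three days, so that age can't masquerade as a buffer effect.

I want a few hundred hairs per group, averaged by seedling, and a test of the genotype-by-buffer interaction. If the activated lines catch up with or overtake Col-0 at 10 mM, they were probably stunting themselves through the agar. If they don't, I'll check whether those plates acidified too. The figure will show both media side by side.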